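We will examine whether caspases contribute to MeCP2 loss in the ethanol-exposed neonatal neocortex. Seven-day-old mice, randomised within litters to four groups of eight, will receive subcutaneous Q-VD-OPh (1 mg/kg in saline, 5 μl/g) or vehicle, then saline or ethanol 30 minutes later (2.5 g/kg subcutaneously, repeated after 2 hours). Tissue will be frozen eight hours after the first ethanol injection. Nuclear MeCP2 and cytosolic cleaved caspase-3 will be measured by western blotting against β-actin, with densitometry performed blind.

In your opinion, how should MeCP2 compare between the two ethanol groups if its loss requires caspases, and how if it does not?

My first thought is whether Q-VD-OPh could protect simply by lowering alcohol exposure. The pups receive roughly 2 µmol/kg of inhibitor against 110 mmol/kg of ethanol, and I see no reason for this compound to accelerate alcohol metabolism. The pretreatment adds only about 20 µl of fluid to a 4 g pup, matched by vehicle. Since neonates clear ethanol slowly and this regimen is well above the apoptotic threshold, exposure would have to fall substantially, which seems unlikely.

Next I consider the saline. Q-VD-OPh is hydrophobic, and precipitation would reduce an already modest dose. The required concentration is only 0.2 mg/ml, but I would confirm that it dissolves and match any DMSO from a stock in the vehicle. The caspase-3 blot offers a check on delivery, because effective inhibition should reduce the mature p17 fragment, although partly processed forms may persist.

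Then there is β-actin, itself a caspase substrate. Could its loss distort the ratios? To conceal a halving of MeCP2, about half the actin in the extract would have to disappear. Only a minority of cortical cells will be apoptotic at eight hours, and their actin is incompletely cleaved, so I expect little distortion.

If the loss requires caspases, I therefore expect more MeCP2 with inhibitor plus ethanol than with vehicle plus ethanol, approaching the inhibitor-only level as cleaved caspase-3 falls. Partial rescue would suggest partial dependence or incomplete inhibition. If caspases are unnecessary, MeCP2 should be similarly low in both ethanol groups despite suppression of p17. If p17 remains high, a failed rescue is inconclusive. I would read rescue as showing caspase dependence, which could reflect either direct cleavage of MeCP2 or a downstream consequence of apoptosis.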